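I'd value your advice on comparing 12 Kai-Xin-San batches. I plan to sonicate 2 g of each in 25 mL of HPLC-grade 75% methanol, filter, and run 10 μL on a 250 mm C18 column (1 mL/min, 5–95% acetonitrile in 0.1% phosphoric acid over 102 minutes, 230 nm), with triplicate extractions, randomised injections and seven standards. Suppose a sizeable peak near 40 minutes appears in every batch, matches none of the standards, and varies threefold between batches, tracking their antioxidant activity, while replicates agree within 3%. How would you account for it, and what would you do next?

I'll start with the powder. Four ingredients supply far more than seven compounds, so an unmatched peak is unsurprising. Polygala is particularly rich in cinnamoyl sugar esters that absorb at 230 nm, and their levels can vary with source and processing.

During sonication, those compounds should mostly dissolve, while most Poria polysaccharide stays behind. Could methanol turn something into a new methyl ester? It could, but a sizeable peak would need substantial conversion, which seems unlikely in a brief extraction without added acid or base. The phosphoric acid only meets the sample on the column. Conversion in the vial should also make area depend on waiting time, which fits poorly with 3% agreement across randomised injections.

Next, the filter could retain some compound or shed an additive, and the solvents could contribute a gradient peak. Those effects should be similar throughout, so I can't see them producing a reproducible threefold range that follows batch identity.

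On the column, 40 minutes corresponds to roughly 35–40% acetonitrile if the gradient is linear, which suits a moderately polar constituent. The detector sums everything eluting there, so the peak could contain more than one compound, and its size reflects absorptivity as well as amount. Finally, its correlation with activity could arise because it rises alongside other phenolics, for instance in batches with richer Polygala.

I would read this as a real, batch-variable constituent, most plausibly from Polygala, and a candidate marker of antioxidant activity. I would next run each herb separately alongside a filtered extraction blank, inspect the UV spectrum across the peak, and obtain accurate-mass MS/MS with formic acid replacing the involatile phosphoric acid. An ethanol extraction would cheaply check for a methyl ester artefact if the mass suggested one. Then I would confirm the identity with a standard or NMR and assay the isolated compound at its extract concentration to see how much activity it explains.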